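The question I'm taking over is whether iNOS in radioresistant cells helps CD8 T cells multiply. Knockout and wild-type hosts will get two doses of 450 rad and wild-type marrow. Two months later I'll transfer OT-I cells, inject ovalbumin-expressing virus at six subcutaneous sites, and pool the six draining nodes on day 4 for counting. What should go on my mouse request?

Infected chimeras alone would mislead me. Knockout hosts fail to trap lymphocytes and end up with far fewer OT-I cells, while intact knockouts carry about twice the wild-type number that day. A low count therefore needn't mean less division.

For each chimera type, I'll divide total node cells in infected mice by those in uninfected mice. A clearly smaller rise in knockout hosts rules out reading their counts simply as expansion. I'll also compare the effect's direction with intact animals. My request will include uninfected chimeras of both types and unirradiated mice of both genotypes.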